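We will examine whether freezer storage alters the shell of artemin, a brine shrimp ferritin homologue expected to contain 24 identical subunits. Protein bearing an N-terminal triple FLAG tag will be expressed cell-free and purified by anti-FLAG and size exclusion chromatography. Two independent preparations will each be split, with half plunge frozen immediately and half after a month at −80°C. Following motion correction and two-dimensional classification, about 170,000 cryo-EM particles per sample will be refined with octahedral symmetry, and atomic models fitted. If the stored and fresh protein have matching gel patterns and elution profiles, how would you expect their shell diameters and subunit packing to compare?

I'll begin with what symmetry averaging needs. It works best on rigid, uniform assemblies, such as apoferritin, whose subunits occupy equivalent positions. Does artemin qualify? It has the ferritin fold and an expected 24 identical subunits, which is just the composition of an octahedral ferritin cage. Its long C-terminal extensions point into the cavity, and the N-terminal tags should hang flexibly outside. Either could blur on averaging without distorting the shell between them.

Could imposed symmetry still force a false match? It could hide an occasional missing subunit or a local bulge. To change my answer, though, a substantial share of the stored particles would have to be deformed while eluting normally and giving convincing class averages. A wrong symmetry generally smears helices and side chains, so a sharp, chemically sensible map would be hard to obtain that way. Uniform expansion would remain visible in any case. I think this risk is small, and refining without symmetry and comparing the fractions of particles retained would check it.

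I also wonder about the assumption that freezing preserves a protein, since artemin is rich in cysteines and freezing concentrates solutes. Yet chemistry is very slow at −80°C, and this is a notably heat-stable cage with many cooperative contacts. Serious damage would most likely produce aggregates, fragments or disulfide-linked species, and matching elution profiles and gels, especially nonreducing ones, argue against those. A few cysteines might oxidize without moving the backbone appreciably.

I therefore expect the stored and fresh shells to be essentially indistinguishable, both being octahedral 24-mers roughly 12 to 13 nm across, with the same dimer contacts and packing around the threefold and fourfold axes. Backbone differences should be roughly half an ångström or less, comparable to those between the two preparations, with any variation concentrated in the flexible termini.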